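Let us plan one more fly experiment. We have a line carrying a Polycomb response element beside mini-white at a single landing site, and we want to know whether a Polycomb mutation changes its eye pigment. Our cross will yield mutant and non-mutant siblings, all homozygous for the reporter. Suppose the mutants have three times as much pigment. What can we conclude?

Think about when a pigment comparison needs a separate baseline. At some Drosophila landing sites, mini-white without any regulatory fragment gives homozygotes several times to roughly ten times the pigment of heterozygotes. That matters when you compare one copy with two to score pairing-sensitive silencing, because expecting a doubling can hide repression. For that question, you divide the test line's heterozygote/homozygote ratio by the empty reporter's ratio at the same site.

Now look at our siblings. Every one has two copies of the same reporter in the same place. We make no prediction about the step from one copy to two, so the size of that step never enters our calculation. The ordinary comparison answers our question.

Collect the two groups at the same age and of the same sex, extract equal numbers of heads in replicate, and subtract background. Then divide mutant pigment by non-mutant pigment. If the difference we supposed holds across replicates, go ahead and report that the mutation raises this line's pigment threefold.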